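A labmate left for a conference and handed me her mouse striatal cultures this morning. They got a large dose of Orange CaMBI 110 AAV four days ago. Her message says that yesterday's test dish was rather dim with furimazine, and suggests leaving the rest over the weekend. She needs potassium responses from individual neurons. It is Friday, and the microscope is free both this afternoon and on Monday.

I should aim for this afternoon. Monday is day 7, and heavily expressed CaMBI 110 can be widely clumped by day 5. Neurons with those clumps remain fluorescent, yet produce hardly any bioluminescence and show no response to stimulation. Her weekend of extra expression could leave me with less to record.

That deadline is only a rough guide, so I'll let the cells decide. First I'll check fluorescence at high power and count how many contain puncta. If the fill is mostly smooth, I'll give one dish 100 µM furimazine and then about 30 mM final potassium. A measurable rise means I record the others today, with the emission filter out and 2×2 binning to help with dimness.

If they are smooth but still too faint, I'll come in tomorrow and look again. If puncta are already common, she needs new cultures imaged earlier or given less virus.

Whenever I record, I'll drop punctate cells on appearance before seeing their responses, and tell her what proportion that was.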